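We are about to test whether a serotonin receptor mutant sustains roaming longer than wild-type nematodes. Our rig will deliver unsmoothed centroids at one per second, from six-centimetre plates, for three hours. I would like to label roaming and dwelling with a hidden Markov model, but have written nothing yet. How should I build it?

The choice that matters most is one the fit will never revisit: how measurements scatter within a state. Get a built-in property wrong, and the adjustable ones compensate. Polymer physicists meet this when a film slides over its support as it flattens. A model that prohibits sliding explains the speed by making the liquid too runny.

For you, the tempting prohibition is on outliers. Gaussian emissions make them nearly impossible, even after a log-like transform, so the model accounts for them with changes of state. Minutes of roaming become fragments of seconds, and a real difference in persistence could disappear.

Build it with Student's t emissions and five degrees of freedom. Leave out turning angle, which is poorly measured in slow worms and mainly captures reversals. Instead, flag frames where successive velocities v₁ and v₂ have a negative dot product. Include speed and acceleration, as their correlation helps distinguish dwelling, and compute acceleration as |v₂−v₁|/Δt, or |v₂+v₁|/Δt at reversals. Transform both by asinh(value/noise), measuring noise on an immobilized worm.

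Fit with a common covariance and a switching probability of Δt/τ, starting with τ = 86,400 s. Finish with one unconstrained pass, and check that the genotype comparison survives other values of τ.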